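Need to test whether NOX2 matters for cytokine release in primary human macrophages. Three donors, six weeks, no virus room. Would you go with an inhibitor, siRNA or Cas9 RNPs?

I'd use Cas9 RNPs. They need no virus, work well in primary monocytes, and avoid both the slow protein turnover that limits siRNA and the poor selectivity of many inhibitors.

Nucleofect fresh CD14+ monocytes with two or three pooled synthetic guides against CYBB. Start with about a million cells in 20 µL of Lonza P3 buffer, 40 to 80 pmol Cas9 and a twofold molar excess of guide, then differentiate for seven days in 50 ng/mL M-CSF. Give each donor a safe-harbour cutting control and an untreated arm. Allow two weeks for a pilot, three for the donors and one spare.

Confirm loss by gp91phox blot and PMA-stimulated DHR flow cytometry, aiming for at least 80% of cells without a burst. Replate equal numbers, stimulate with your ligand (10 ng/mL LPS or zymosan, for example), and collect at 6 and 24 hours. Check viability and compare within donors. Cytokines may well rise, as they often do in chronic granulomatous disease.

Add GSK2795039 at around 10 to 25 µM as an acute cross-check, including on knockout cells to expose off-target effects. Skip apocynin and DPI. If editing fails or you lack a nucleofector, use 25 to 50 nM siRNA and check protein after three to four days.

Freeze spare monocytes from each donor so that one bad run doesn't cost you a replicate.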